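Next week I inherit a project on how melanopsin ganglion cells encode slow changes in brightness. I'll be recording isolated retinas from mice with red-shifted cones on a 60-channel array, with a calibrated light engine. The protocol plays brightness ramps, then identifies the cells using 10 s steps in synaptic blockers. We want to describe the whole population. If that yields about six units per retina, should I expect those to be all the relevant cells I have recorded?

Those six would come from cells whose firing still changes detectably with glutamatergic input cut off. In this preparation, that can be only about a third of the putative population, so there could be another dozen or so candidates. Perhaps the drugs favour M1 cells, but I can't assign subtypes on that guess.

I need an extra half hour before the blockers go in. I'll alternate steps that look identical to cones but differ for melanopsin, both bright enough that rods should temporarily saturate. Stronger sustained or lingering firing to the melanopsin-rich step, without a matching onset boost, earns a pass.

Most of my six might fail that comparison, so I'll take either pass and analyse the groups' ramps separately. Possibly a third of the passes will be false. That estimate is shaky, and I'll ask for melanopsin knockouts to measure it.

I won't promise a larger yield yet, since labs see different things. In my first few retinas I'll shuffle trial labels and try 60 s blockade steps. If the extras are at chance, I'll scrap the comparison. If long steps retrieve most, I'll switch to those. Otherwise, I'll schedule both tests every session.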